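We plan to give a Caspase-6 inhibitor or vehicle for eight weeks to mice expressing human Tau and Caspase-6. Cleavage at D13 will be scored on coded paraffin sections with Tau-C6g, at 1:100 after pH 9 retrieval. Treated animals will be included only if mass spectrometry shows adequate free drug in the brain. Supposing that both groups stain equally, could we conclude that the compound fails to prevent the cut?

Most people would first ask whether the drug reaches the brain, but your inclusion rule covers that.

My concern is that you are treating all of a signal as the product you hope to suppress. When a probe also binds something unrelated, that share of the signal can persist however well a treatment works, and an image gives you no way to separate the shares.

With your protocol, Tau-C6g labels wild-type mouse brain, whose Tau doesn't carry the epitope. The responsible target is unknown and could supply all the staining in your animals. Equal scores might therefore lead you to abandon an effective compound.

These sections can't establish D13 cleavage in either group, so freeze tissue for denaturing blots. Load 20 µg of each lysate, including wild-type brain, beside 200 ng of recombinant human Tau cut with 330 ng of Caspase-6 at 37°C for one and four hours. Look for a Tau-sized band that neither wild-type brain nor uncut Tau gives.

The blot can also miss cleaved brain Tau, and its ability to detect cleavage in vivo is unproven. To test it, heat lysate containing human Tau at 95°C for five minutes, spin, acetone-precipitate the supernatant, and digest 100 µg in caspase buffer like the standard. Judge the drug only if vehicle animals give a specific band. If they don't, and especially if this digested control is blank too, report the experiment as inconclusive.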